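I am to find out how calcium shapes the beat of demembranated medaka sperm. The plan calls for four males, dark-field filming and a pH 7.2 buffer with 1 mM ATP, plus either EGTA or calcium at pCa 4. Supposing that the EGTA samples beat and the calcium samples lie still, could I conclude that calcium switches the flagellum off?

I would be treating two groups identically without knowing that the treatment suits both. Whichever lies further from its preferred conditions will look less capable than it is. Lung cell cultures show this: the support cells that primary cells need make stem-cell-derived ones lose their identity, so a perfectly matched comparison undersells them.

My shared ingredient is ATP, and the calcium group could be the one paying for it. In zebrafish sperm, for unknown reasons, more ATP gives faster beating in fewer cells, and just 150–200 µM can abolish movement at pCa 4. I might therefore report an off switch and miss a calcium waveform altogether. For medaka this is only a suspicion, since many species reactivate well at millimolar ATP.

So I could claim arrest only in that mixture. I'll test 50, 100, 150 and 200 µM ATP alongside 1 mM, in both solutions, holding ADP at 50 µM to limit frequency scatter. If ATP is responsible, beating should appear in calcium at lower levels. I'll use whichever level gives the most steady beaters in calcium throughout.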